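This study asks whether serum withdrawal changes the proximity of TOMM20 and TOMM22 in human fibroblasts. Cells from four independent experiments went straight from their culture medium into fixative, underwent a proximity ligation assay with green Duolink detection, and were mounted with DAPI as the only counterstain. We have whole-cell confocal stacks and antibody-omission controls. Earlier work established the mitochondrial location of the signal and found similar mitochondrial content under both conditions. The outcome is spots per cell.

We will count spots on the existing coverslips. Undercounting is a concern when cells are loaded with MitoTracker Red CM-H2XRos before fixation, because that dye can reduce the number of proximity ligation spots detected. These cells were fixed directly and received only DAPI, so that source of loss is absent and no further coverslips are needed. We will make maximum projections, apply one threshold chosen from the omission controls, and divide total spots by nuclei. Conditions will be compared with each independent experiment serving as one replicate.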